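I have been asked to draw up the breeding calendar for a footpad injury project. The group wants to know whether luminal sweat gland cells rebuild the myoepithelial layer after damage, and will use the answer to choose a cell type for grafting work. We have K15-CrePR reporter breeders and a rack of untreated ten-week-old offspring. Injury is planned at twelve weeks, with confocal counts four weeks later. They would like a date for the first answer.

The date depends on starting with label confined to luminal cells, so I cannot simply dose the mice on the rack. Adult K15-CrePR induction marks myoepithelial cells too, even after a short pulse. If those repaired their own layer, we could credit luminal cells and choose the wrong graft.

I need new litters, given a piloted dose of RU486 daily on postnatal days 5 through 9 and none afterward. At day 22, I will stain some paws for K8 and p63 and calculate, per mouse, the myoepithelial share of labeled coil cells. It must be near zero, with luminal labeling clearly above vehicle. Otherwise, I will lower the early dose or validate another driver.

Reports on this window are mixed, so a few spare adults can serve as a same-reporter check that late induction labels both layers. I also need uninjured induced mice and separately housed, injured vehicle controls, since any apparent conversion must exceed starting contamination and leak.

Gestation plus sixteen weeks means about five months, with pilot work on top.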